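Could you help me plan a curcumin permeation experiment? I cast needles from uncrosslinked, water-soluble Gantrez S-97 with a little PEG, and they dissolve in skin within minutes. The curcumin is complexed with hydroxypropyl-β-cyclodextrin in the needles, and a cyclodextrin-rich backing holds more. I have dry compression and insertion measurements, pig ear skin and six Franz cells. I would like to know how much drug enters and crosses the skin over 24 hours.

Build the experiment around a drug mass balance, measuring curcumin in the receptor fluid, the skin, the surface wipes and whatever remains of the patch. Curcumin tends to stay in tissue, so receptor samples alone would understate delivery.

Your ingredients resemble a troublesome pairing, in which crosslinked Gantrez/PEG needles that should be withdrawn whole shed tips under concentrated hydroxypropyl-β-cyclodextrin. Yours, however, dissolve within minutes and are meant to stay in the skin. You have no reason to change polymer or add controls for broken tips, and the ordinary plan applies.

Assay some unused patches to establish the dose. Choose a receptor medium that keeps curcumin dissolved and stable, and protect everything from light. Apply the patches with a consistent force, hold the skin surface at 32 °C, and sample at intervals, correcting for the fluid you replace. At 24 hours, collect the backing, wipe the surface and extract the skin. Report each compartment as a percentage of the dose, along with total recovery. Your compression and insertion checks are the right mechanical tests for this design.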